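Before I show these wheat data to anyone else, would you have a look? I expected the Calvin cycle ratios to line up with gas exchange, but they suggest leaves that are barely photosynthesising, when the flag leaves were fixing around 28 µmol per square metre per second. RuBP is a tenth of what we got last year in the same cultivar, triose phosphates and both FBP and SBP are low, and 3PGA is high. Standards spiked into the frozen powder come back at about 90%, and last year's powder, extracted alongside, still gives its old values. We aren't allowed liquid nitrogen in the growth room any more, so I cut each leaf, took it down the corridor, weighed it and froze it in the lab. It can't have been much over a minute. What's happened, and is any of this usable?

The leaves almost certainly changed on the walk down the corridor. In dim light, ATP and NADPH supply collapses within seconds while Rubisco carries on, so RuBP drains into 3PGA, which can no longer be reduced, and triose phosphates, FBP and SBP fall. A minute is ample. Your spikes and last year's powder show that the extraction and measurement are fine.

Unfortunately, these values can't represent photosynthesising leaves or be corrected back, and even treatment comparisons are unsafe. The gas exchange stands, and the powder is still good for starch, sucrose, chlorophyll, protein and maximal enzyme activities, though not activation states or adenylates.

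For the repeat, take the plants to the nitrogen. Set up a lamp in the lab matching the light at flag leaf height, keep the temperature similar, and allow 30 minutes, confirming that assimilation has recovered. Freeze clamp the attached leaf under the lamp without shading it, then use clamped area or weigh the tissue frozen. If the plants can't move, ask your safety officer about a dry shipper to chill the tongs, or about metal blocks on dry ice, which freeze more slowly and need validating.

Before the full harvest, freeze three leaves in the light and three after your old walk. RuBP should return to about last year's level in the first set.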